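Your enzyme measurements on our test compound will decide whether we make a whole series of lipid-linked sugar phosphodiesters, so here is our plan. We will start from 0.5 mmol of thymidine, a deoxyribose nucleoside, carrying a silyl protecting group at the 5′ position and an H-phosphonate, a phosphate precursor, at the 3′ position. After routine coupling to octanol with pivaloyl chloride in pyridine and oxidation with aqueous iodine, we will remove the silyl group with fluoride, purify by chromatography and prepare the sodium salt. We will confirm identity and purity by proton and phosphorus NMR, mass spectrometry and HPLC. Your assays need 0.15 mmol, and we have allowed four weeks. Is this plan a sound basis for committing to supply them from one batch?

Delivering 0.15 mmol from 0.5 mmol requires an overall yield of 30 percent. The sodium salt of thymidine 3′-octyl phosphate has a molar mass of about 456, so the target is roughly 68 mg. Assuming 80 percent for coupling and oxidation, 90 percent for desilylation and 70 percent for purification and salt exchange gives about 50 percent, or 0.25 mmol. That leaves ample material for analysis.

The most serious chemical possibility would be cleavage of the diester when a hydroxyl is exposed. Sugar phosphodiesters with a suitably placed neighboring hydroxyl can close a five-membered cyclic phosphate and expel the alcohol. Thymidine has no 2′ hydroxyl, however. The liberated 5′ hydroxyl would have to form a strained, trans-fused six-membered ring by attacking a phosphate that is already negatively charged, which is negligible under ordinary fluoride treatment. Oxidation also precedes deprotection, so the more fragile H-phosphonate diester never meets fluoride.

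Side reactions during coupling could reduce the yield, since pivaloyl chloride can acylate alcohols or overactivate the phosphorus. Octanol is an unhindered primary alcohol and captures the mixed anhydride rapidly, while thymine generally needs no protection under these conditions. Aqueous iodine then gives the phosphate without harming the nucleoside. Losses here should fit within the margin.

Isolation could be awkward because the product is amphiphilic and may retain organic counterions. A single eight-carbon chain on a charged nucleotide should nevertheless allow both water solubility and manageable chromatography. Sodium exchange is already included, proton NMR would reveal residual alkylammonium salts, and phosphorus NMR and HPLC would expose phosphorus-containing byproducts. The reactions take a few days in total, leaving most of the four weeks for purification, drying and characterization.

The plan is a sound basis for the commitment, and one batch is very likely to supply the required 0.15 mmol on time. The synthesis should proceed as proposed.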